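When repeated simulations of a ring-shaped peptide settle on one shape, it is tempting to consider the calculation finished. Yet all may be stuck behind the same barrier, which can be crossed only if neighbouring bonds rotate together. Hotter simulations can yield another shape. Agreement among repeats says little about a limitation they all share.

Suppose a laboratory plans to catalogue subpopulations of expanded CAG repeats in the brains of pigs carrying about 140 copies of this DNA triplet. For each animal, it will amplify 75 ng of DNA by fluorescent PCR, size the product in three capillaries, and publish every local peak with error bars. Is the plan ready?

The three capillaries resemble the agreeing simulations, and what they share is one amplification. Any accident of copying will appear in all three, so a chance bump could be published, with tight error bars, as a population of cells.

In mice, limited evidence shows that such peaks change position and height between PCRs even with about 10,000 genomes present, possibly because only a few templates amplify. In pigs this is a suspicion that needs checking. The simulations require altered conditions, but here simply restarting from the DNA should expose the problem.

The laboratory should first run about eight separate PCRs on a few samples and compare their scatter with that of repeated injections. If the reactions vary more, every pig needs at least three to five, and every published peak needs standard deviations for position and height, with a count of the reactions that showed it.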